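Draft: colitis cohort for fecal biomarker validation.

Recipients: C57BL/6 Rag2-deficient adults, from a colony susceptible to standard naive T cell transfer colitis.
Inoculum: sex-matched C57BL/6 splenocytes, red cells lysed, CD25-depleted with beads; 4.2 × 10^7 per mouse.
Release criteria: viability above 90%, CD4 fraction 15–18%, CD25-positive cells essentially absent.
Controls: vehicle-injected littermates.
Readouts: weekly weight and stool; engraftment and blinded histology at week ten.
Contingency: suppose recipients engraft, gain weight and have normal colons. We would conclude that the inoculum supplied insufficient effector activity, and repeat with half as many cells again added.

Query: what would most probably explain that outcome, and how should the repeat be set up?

At 15 to 18% CD4, each mouse receives about 6.3 to 7.6 million CD4 cells, roughly fifteen times the usual naive inoculum. A shortage of potential effectors therefore looks unlikely. The colony is known to be susceptible, which argues against unsuitable flora, while good viability and engraftment exclude a failed transfer. Ten weeks is normally enough to see histological disease.

So what else passes through the bead depletion? It removes cells displaying CD25, but an appreciable minority of splenic Foxp3-positive regulatory cells express little or none. Those would pass your release criteria unnoticed. If they make up just 2 to 3% of the remaining CD4 cells, you are giving around 130,000 to 230,000 per mouse, comparable to numbers deliberately transferred for protection. In a lymphopenic host they can expand and regain CD25, supported by IL-2 from the conventional cells.

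Their starting ratio is low, but the size of the graft also matters. Millions of T cells, including memory and CD8 cells, fill the empty compartment quickly. That should limit the extensive proliferation of naive clones responding to gut bacteria, which drives this model, and give regulation time to establish itself. Raising the dose to 63 million splenocytes would preserve the composition while supplying more regulators and filling the compartment faster.

Healthy, engrafted mice would thus most probably reflect reconstitution of a regulated immune system, helped by CD25-negative regulatory cells. I am fairly confident that escalation is the wrong response, though less sure how protection divides between suppression and competition.

Set up the repeat with about 400,000 to 500,000 sorted CD4-positive, CD25-negative, CD45RB-high cells per mouse, and preferably use that for the first cohort too. Check an aliquot for Foxp3 before release, since absence of CD25 does not establish absence of regulatory cells.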